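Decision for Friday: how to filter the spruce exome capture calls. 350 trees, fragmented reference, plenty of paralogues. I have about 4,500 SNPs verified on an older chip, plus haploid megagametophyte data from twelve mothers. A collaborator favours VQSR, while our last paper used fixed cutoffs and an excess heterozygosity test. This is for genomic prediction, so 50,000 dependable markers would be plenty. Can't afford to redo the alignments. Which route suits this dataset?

I would use fixed cutoffs plus a megagametophyte paralogue filter. Your 4,500 chip SNPs are thin training for VQSR, and collapsed paralogues can score well on its annotations. None of this needs realignment.

1. Keep biallelic SNPs, initially removing those with QD below 2, MQ below 40, FS above 60 or SOR above 3.

2. Mask genotypes below DP 8 or GQ 20, then require an 80 to 90% call rate and minor allele frequency of at least 0.01.

3. Call the megagametophytes as diploids. Individual haploids should never be heterozygous, so reject sites with convincing heterozygotes in two or more, and whole targets where these cluster. This requires unpooled seeds.

4. Twelve mothers will not expose everything, so also remove sites with excess heterozygosity, over twice the median depth, or pooled heterozygote allele balance outside roughly 0.3 to 0.7. HDplot helps set these limits.

5. Check that around 90% of well-covered, polymorphic chip SNPs survive, then prune near-duplicates and spread your 50,000 across as many targets as possible.

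If you fall short, relax call rate and impute before loosening the paralogue filters. VQSR would become attractive with a much larger validated set. For Friday, your collaborator could compare both routes on held-out chip SNP retention and haploid heterozygosity, measured before step 3. In that trial, recalibrate the raw calls using only chip SNPs that pass step 1 as training and truth, since verified markers that are poorly called in your reads can lead VQSR to accept artefacts.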